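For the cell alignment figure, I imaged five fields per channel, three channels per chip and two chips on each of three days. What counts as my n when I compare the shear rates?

Your n is 3, the independent days, assuming each day used a separately prepared culture. The 90 fields are subsamples, and the channels and chips within a day share the same cells and handling. They improve each day's estimate, but don't show that the effect repeats in a new culture.

Calculate one alignment score per field, average the fields within each channel, then average to one value per shear rate per day. Avoid averaging raw angles, since 1° and 179° are nearly the same orientation. The mean of cos(2θ), with θ measured from the flow direction, works well: 1 is parallel, 0 is no net preference and −1 is perpendicular.

If every shear rate ran on every day, use a paired t-test for two rates, or an ANOVA with day as a block followed by Tukey comparisons for three. Report the differences with confidence intervals. Skip the Wilcoxon test, which cannot reach p < 0.05 with three pairs. If each rate ran on a different day, shear and day are confounded, and you need new runs with the rates side by side.

A mixed model is a good alternative if you lost channels or the design is unbalanced. Include day, chip and channel as nested random effects, and make sure shear is tested at the level where you applied it. With only three days it won't add much certainty, so if the result is too imprecise, plan another two or three days rather than more fields.

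In the figure, show channel values as faint points with the day means on top, coloured by day and joined across shear rates. The legend could read: "n = 3 independent experiments, each with two chips, three channels per chip and five fields per channel. Statistics were performed on experiment means."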